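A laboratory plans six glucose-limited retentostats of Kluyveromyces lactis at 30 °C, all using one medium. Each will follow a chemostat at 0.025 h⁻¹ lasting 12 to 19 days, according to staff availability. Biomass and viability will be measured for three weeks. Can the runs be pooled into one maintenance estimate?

The measurement is standardised but its prelude varies, and cells may preserve such differences. Baker's yeast expresses its ADH2 promoter strongly when grown on ethanol, yet weakly on reaching ethanol through glucose exhaustion in minimal medium, possibly because protein synthesis is limited. Here the route varies in length, so pooling might blend different physiological states and inflate the estimate.

In recombinant Komagataella phaffii, 18 rather than 12 days at this rate can nearly double maintenance and lower viability and yield, for unknown reasons. For K. lactis this is only a suspicion. Fix one duration, provisionally about seven volume changes with steady state confirmed, and move inoculations to suit staffing. Before pooling unequal runs, compare replicates switched at 12 and 19 days, fitting maintenance separately for each.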